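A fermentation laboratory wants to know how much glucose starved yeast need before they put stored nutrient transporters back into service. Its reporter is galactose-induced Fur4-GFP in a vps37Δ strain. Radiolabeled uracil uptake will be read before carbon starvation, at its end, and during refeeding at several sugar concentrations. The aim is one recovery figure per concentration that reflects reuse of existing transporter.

Uptake follows surface permease, so its change equals new delivery plus recycling minus internalization. Isolating net recycling means removing new delivery alone. Cycloheximide also removes detectable Fur4 recycling, so even ample sugar would look ineffective.

Instead, repress the promoter with glucose for 20 minutes before starvation, and refeed without the drug. Then net percent recovery = 100 × (refed uptake − starved uptake) / pre-starvation uptake.

Reserve 0.1 mg/ml cycloheximide for a parallel control, checking the block at each concentration. With both gains removed, only the internalization term remains.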